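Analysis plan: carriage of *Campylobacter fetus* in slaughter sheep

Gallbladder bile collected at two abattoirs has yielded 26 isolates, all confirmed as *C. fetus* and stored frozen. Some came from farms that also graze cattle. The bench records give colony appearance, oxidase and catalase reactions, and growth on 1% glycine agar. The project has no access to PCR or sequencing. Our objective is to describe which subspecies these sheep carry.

We will test each isolate at several glycine concentrations and assign subsp. *fetus* only when it grows above 1.1%. The existing records cannot settle the question, because subsp. *venerealis*, including biovar intermedius, can tolerate up to 1.1%.

Duplicate blood agar plates containing 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine (w/v, blood included) will receive a McFarland 1 suspension. After three days at 37°C in a microaerobic atmosphere, we will record the highest level giving clear growth.

Isolates that exceed 1.1%, produce H2S in cysteine medium and reduce selenite will count as presumptive *fetus*. Those stopping at or below 1.1% will count as presumptive intermedius if both reactions are positive, or classical *venerealis* if both are negative. We will seek outside genetic confirmation for both groups and repeat any other pattern. Isolates with only a positive 1% result will remain undetermined.

Support for this threshold is limited, and the concentration steps are unvalidated. We will therefore accept a run only if genetically typed controls of all three kinds grow without glycine and the *fetus* control alone exceeds 1.1%.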